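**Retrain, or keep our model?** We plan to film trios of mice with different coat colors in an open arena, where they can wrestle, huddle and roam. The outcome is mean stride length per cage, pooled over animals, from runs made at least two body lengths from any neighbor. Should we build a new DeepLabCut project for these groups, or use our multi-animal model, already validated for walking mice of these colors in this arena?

**Best answer:** Overlapping bodies would normally make me hesitate. Multi-animal mode loses keypoints and exchanges identities in a pile, probably because assigning parts to owners becomes ambiguous. With distinct coats, a single-animal project that names each mouse's parts separately can retrieve more of them.

For that loss to affect a result, though, the analysis has to use contact frames or depend on who is who afterward. Your distance rule excludes the contact frames however well they are tracked. And if two identities are exchanged in a huddle, the later strides still enter the same cage mean.

You may well see broken skeletons during wrestling, but they won't reach your measurement. Use the multi-animal model you have.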